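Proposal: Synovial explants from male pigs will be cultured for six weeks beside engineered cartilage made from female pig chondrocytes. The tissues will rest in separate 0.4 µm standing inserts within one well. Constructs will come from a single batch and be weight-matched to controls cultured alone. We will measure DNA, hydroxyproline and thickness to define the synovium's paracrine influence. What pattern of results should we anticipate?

Review: Unequal starting constructs would be most reviewers' concern, but a single weight-matched batch answers it. Mine is the long residence of a tissue that readily sends out cells next to one that will be assayed whole. Should the partition between such tissues prove incomplete, colonization becomes hard to tell from growth.

Synovium is rich in migratory fibroblasts. If they reached the cartilage, they could add DNA, collagen and a fibrous rim. You might read that as paracrine stimulation, or as chondrocytes dedifferentiating at the surface, and it could even conceal a real loss of matrix.

I can't predict that this will occur. Fibroblasts from collagen skin models can colonize a neighboring insert of this type in about three weeks, laying cells and matrix over whatever it holds. But laboratories disagree, the means of entry is unknown, and extending it to synovium is conjecture. Please verify separation before assigning any gain to the cartilage or calling it paracrine.

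The sex difference should let you do so. Look over the wells weekly, and add some with synovium beside an empty insert. Cells there would demonstrate crossover, although their absence would not clear the other wells. Photograph constructs before rinsing, and stain the floor and both sides of each membrane for nuclei. Then test a portion of every construct, including its rim, by Y-chromosome PCR, against synovium and unexposed cartilage. State how many are positive, and present all three measurements with those constructs included and excluded.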